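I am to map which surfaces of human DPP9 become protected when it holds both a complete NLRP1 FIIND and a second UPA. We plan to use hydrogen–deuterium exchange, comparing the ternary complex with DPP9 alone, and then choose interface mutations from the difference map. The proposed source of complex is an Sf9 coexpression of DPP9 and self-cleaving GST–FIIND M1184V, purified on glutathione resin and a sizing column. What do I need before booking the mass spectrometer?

I need a sample that really contains the second UPA, and the proposed expression may not give me one. In Sf9 cells, this FIIND cleaves itself, pulls down DPP9 and coelutes with it, yet SEC–MALS shows essentially bare DPP9 dimer. Free UPA is limiting, possibly because ZU5 holds on to it. With such a sample, I could read an unprotected surface as lying outside the interface when its partner was simply absent, and then mutate the wrong residues.

Expressing UPA separately gives a complex that survives SEC–MALS, so I will work in this order.

1. I will make a SUMO–UPA construct with SUMO joined directly to residue 1213. The cells' own proteases will remove SUMO and expose UPA's native N-terminus.
2. I will coexpress it in Sf9 cells with DPP9 and TEV-cleavable GST–FIIND, residues 1064–1376. I will keep M1184V, which is almost entirely monomeric, because wild type produces oligomers that coelute with DPP9.
3. I will purify by GST capture, TEV cleavage and gel filtration, without counting shared fractions as proof of assembly.
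4. I will reinject 50 µl at 0.5–1.0 mg/ml onto Superose 6 for SEC–MALS. I expect a double peak with a leading part of roughly 250 kDa, which fits one FIIND and one extra UPA per DPP9 dimer. A mass near 200 kDa would mean DPP9 alone.
5. Since labs differ in what they get here, I will put a small culture lacking SUMO–UPA through the same purification and measurement. I would drop the extra construct only if that culture also gave the heavier species and I had confirmed its composition.

The exchange experiment will use fractions from the heavier part of the peak. I will order the SUMO–UPA construct now and book the spectrometer once I have the mass.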